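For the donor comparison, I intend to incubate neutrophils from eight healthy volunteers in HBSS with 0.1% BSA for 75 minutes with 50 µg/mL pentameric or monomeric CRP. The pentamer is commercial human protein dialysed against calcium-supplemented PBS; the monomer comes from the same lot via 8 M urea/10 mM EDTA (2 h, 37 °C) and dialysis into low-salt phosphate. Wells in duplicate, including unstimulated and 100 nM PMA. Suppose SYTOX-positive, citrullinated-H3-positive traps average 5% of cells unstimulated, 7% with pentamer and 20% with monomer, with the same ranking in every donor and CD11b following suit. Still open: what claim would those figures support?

I start with what comes in the vial. Endotoxin could activate neutrophils and would largely survive dialysis, but both forms share a lot, and the pentamer gives only two points over baseline. To explain the monomer's fifteen, contamination would have to be introduced or unmasked during conversion. That is possible, but LPS is a weak trap stimulus over 75 minutes without serum to supply LPS-binding protein, so I would need substantial, selective contamination. With clean reagents I think that unlikely, and an endotoxin assay on both final stocks would document it.

Next I follow the protein through urea and EDTA, which unfold and separate the subunits. Dialysis removes both reagents, and dilution into HBSS reduces any remainder further, so I doubt carryover could quadruple trap formation.

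Low salt keeps the monomer soluble, although some may stick to the dialysis membrane or self-associate on returning to physiological salt. Losses would understate its potency, and BSA limits adsorption in the wells. Self-association is part of how this form behaves, so it limits what I can say about the active species without undoing the comparison. At the readout, citrullinated H3 argues against simple membrane leakage, and CD11b independently supports activation.

I would therefore claim that, at 50 µg/mL in vitro, urea-dissociated monomeric CRP activates healthy donors' neutrophils and induces traps, at about four times baseline and consistently across eight donors, while pentameric CRP has little effect. The figures support activity that depends on CRP's conformation, though they do not establish its extent in vivo.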